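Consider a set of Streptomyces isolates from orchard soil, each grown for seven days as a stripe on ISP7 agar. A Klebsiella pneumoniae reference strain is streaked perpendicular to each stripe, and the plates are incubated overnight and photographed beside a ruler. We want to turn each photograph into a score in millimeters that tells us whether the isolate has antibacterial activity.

Score the full length of an evenly inoculated streak against a producer-free control, counting inhibition wherever it lies. This follows from how the image forms.

Growth at distance x from the producer's edge depends on the cells deposited there, the agar, and the response to whatever has diffused there.

To isolate that response, first make deposition constant. Swab a 0.5 McFarland suspension, since a small loop leaves fewer cells as x increases. Lay the longest possible streaks about 2 cm apart, with both ends marked. Next, account for the agar by streaking replicate controls identically on ISP7 of the same age. Require uniform growth on them, and let their spread define normal.

Now consider the response. Concentration generally falls with x. If inhibition always fell with it, any clearing would begin at zero, and one gap would describe it. That shortcut holds for a single adjacent clearing followed by normal growth. However, diffusion does not guarantee that response. Klebsiella can grow beside Streptomyces on ISP7 yet fail farther out, forming a paradoxical zone. If growth is absent only from a to b, with a above zero, the gap is zero although the inhibited length is b − a.

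We therefore classify every interval as normal, impaired or bare, record its limits, and calculate two totals:

Complete inhibition = Σ(end − start) over bare intervals.

Partial inhibition = Σ(end − start) over impaired intervals.

Inactivity under these conditions requires both totals to be zero.

Flag and retain isolates with better growth nearby than farther out, noting whether it is confluent or consists of isolated, possibly resistant colonies. Repeat with fresh inoculum and a reversed stroke. A deposition artifact should move, while a response to the producer should remain near the same x. An extract dilution series can support the presence of an inhibitor.

Nothing here yields potency or mechanism. The proposed explanations are untested, and the pattern's frequency with other organisms or media is unknown.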